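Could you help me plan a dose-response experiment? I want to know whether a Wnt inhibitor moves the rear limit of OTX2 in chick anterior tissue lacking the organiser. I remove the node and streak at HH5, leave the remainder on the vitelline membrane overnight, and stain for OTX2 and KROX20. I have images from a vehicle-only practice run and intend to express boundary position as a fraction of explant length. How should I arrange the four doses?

Before assigning doses, make sure that position in your explants reflects patterning. With an open slot and room to spread, the two neural folds run into each other and bulge backwards. This often carries OTX2 behind KROX20 and breaks it into patches. A drug that merely altered growth could then appear to shift your boundary. Look for those signs in your practice images.

Prepare every dose group as follows:

1. Clear yolk and saline from the explant and nearby membrane.
2. Bring the cut edges into contact using an eyelash knife.
3. Encircle the whole explant closely with small membrane burns, using a soldering iron at roughly 250°C.
4. Recheck contact, note the orientation and culture for about 24 hours.

Use both closure and confinement, since their separate effects are unknown. No burn distance is established, so find one in vehicle pilots that holds the seam shut without scorching tissue.

Then spread stage-matched explants across the doses, co-stain for CHORDIN and treat positives separately. Measure boundaries in healed explants, and report healing failures at each dose.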